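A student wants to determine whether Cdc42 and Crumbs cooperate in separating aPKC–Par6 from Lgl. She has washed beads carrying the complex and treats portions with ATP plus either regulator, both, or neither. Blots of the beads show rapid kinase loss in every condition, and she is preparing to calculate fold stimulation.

**1. Why would her calculation understate the regulation?**

The stalled kinase in cells probably holds ADP, whose slow exit the regulators appear to accelerate. After isolation it behaves as mostly empty. ATP can therefore enter directly and release most of the complex within minutes, even when chilled, leaving little stimulation to detect.

**2. What should she do instead?**

She should first rebuild the product state with 10 µM ADP in buffer containing 10 mM MgCl2, trying 10–15 minutes. At 16 °C, she takes time zero and adds 1.4 µM Cdc42 Q61L with 100 µM GTPγS, 100 µM Crumbs peptide, both, or neither. She immediately adds 100 µM ATP and samples over 15 minutes. She then compares early slopes of kinase-to-bait signal, normalized to time zero.

**3. How will she know it worked?**

Loaded beads should release little with ATP alone or regulators alone, but nearly everything with both. Because occupancy is inferred rather than measured, she should run unloaded beads alongside. A lingering fast drop calls for longer loading or more ADP.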